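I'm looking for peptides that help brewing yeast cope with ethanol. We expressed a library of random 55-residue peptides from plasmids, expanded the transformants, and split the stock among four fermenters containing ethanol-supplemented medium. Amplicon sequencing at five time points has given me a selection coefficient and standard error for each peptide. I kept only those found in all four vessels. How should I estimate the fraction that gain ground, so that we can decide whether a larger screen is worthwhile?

A library like yours is copied many times before the competition starts, and copying introduces mutations. One original insert can thus reach the fermenters as a whole family of slightly different peptides. All four vessels received the same stock, so your filter can keep them all. Counting them separately would score one founder's success or failure repeatedly and give you an overconfident forecast.

I would proceed as follows.

1. Measure the edit distance between every pair of peptides, including their constant flanks.

2. Link pairs within a cutoff and call each connected group a family. Vary the cutoff and settle where the groups stay the same.

3. Check how many apparent winners fall in the biggest families. Redundancy varies between libraries, so you need your own figure.

4. Let the member with the lowest standard error speak for each family, even if a sibling looks fitter.

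5. With k significantly rising representatives among n families, report k/n and its binomial interval, alongside the original peptide count.

Budget in terms of detectable families. Gaining ground only means beating the pool average, so test candidates against an empty-vector strain before claiming ethanol tolerance.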